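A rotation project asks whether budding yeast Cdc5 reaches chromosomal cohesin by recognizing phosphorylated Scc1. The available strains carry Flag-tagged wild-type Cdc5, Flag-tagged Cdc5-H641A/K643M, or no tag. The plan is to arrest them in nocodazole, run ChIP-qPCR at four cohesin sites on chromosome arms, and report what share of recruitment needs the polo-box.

**1. Can these strains reveal that share?**

No, they would underestimate it. H641A/K643M removes the phosphate-gripping pincer and cripples peptide binding in vitro, but expect half or more of the ChIP signal to survive, although recruitment depends almost wholly on docking. The intact binding cleft may sustain contact, an explanation that remains untested.

**2. Which strain is missing, and how is it used?**

Add W517F/V518A/L530A, which alters the cleft and nearly abolishes recruitment. W517F/H641A/K643M also works. Use the native promoter and keep a repressible wild-type copy, since the triple cleft mutant cannot support growth. Arrest in G1, repress for about 30 minutes, and release into nocodazole under continued repression. From ChIP/input values, calculate each site's retained fraction as (mutant − untagged)/(wild type − untagged).

**3. Would a fraction near zero prove dependence on phosphorylation?**

It would not, because the mutant might fold poorly. Confirm equal protein levels, then change Scc1 serines 183, 194, 195, 219 and 220 together to alanine. Wild-type Cdc5 should leave these sites while Scc1 stays bound.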